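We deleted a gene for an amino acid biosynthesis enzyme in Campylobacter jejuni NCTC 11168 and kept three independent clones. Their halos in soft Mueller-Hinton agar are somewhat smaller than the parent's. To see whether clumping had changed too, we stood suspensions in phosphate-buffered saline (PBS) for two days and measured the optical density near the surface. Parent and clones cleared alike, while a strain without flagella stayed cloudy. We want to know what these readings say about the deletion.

Start with what produces the reading. Flagella help C. jejuni cells stick together, clumps sink, and the upper liquid loses turbidity. The fraction still suspended is roughly the later OD divided by the initial OD, so:

Percent autoagglutination = 100 × (initial OD − later OD) / initial OD.

This quantity has a ceiling. A population with fewer flagella may clump more slowly yet reach the same final value. Your matching readings could therefore come from either normal or partly impaired cells.

To separate those possibilities, you need conditions in which the slower strain visibly lags. The suspension medium can decide this. Mueller-Hinton (MH) broth with 0.002% Tween-20, read at 24 hours, can expose a defect that both PBS and plain broth conceal. The detergent may weaken adhesion, although that explanation is untested. The procedure follows.

1. Harvest overnight MH agar growth of the parent, all three clones and the aflagellate control into MH broth.
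2. Prepare triplicate glass tubes, each holding 5 mL at an OD600 of 1.0, including 10 µL of 1% Tween-20.
3. Remove the top 1 mL immediately and read it against the same medium.
4. Stand the remainder undisturbed in air at room temperature.
5. Read the top 1 mL at 24 hours, your primary endpoint, and again at 48 hours. Apply the formula to each.

A partial defect lies between the parent and the control, and a gap that later closes suggests slower clumping.

Support for the recipe is narrow, so pilot PBS and plain broth beside it, adding earlier readings from separate tubes if parent and clones clear within a day. Then fix the conditions, repeat with fresh cultures and report all media. Confirm by complementation, flagellar counts under the electron microscope and swimming in 0.4% MH agar.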